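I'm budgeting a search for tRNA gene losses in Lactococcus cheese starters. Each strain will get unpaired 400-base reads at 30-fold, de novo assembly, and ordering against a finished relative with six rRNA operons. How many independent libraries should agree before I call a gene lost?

Every replicate would pass through the same filter. Agreement removes chance omissions, but a sequence that the filter disfavours goes missing each time. Capture selection of RNA switches keeps washing away molecules whose folds hide their docking site, round after round.

My filter is assembly, which breaks at long repeats, so I suspect that replicates would agree on false losses.

E. coli K-12 drafts made this way retain about 46 of 86 tRNA genes. Entire tandem arrays and most rRNA-operon tRNAs drop out, and added coverage doesn't restore them. I'll budget one library per strain, plus the finished relative as a control, to show which loci my pipeline loses. Absences at those repeat breaks get scored as undetermined, and only those in unique sequence become candidates.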